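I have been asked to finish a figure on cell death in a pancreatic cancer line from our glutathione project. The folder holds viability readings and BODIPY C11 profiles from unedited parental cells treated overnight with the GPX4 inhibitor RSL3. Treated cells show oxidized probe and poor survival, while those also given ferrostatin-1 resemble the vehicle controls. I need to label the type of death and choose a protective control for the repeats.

Lipid oxidation together with antioxidant rescue is what identifies ferroptosis. Pancreatic cancer cells lacking GCLC can show neither, dying largely by apoptosis and needing fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol for cloning. Reports on that are mixed, so it needs checking in each line.

My cells, however, have intact GCLC, and RSL3 inhibits GPX4 directly. Both signs of ferroptosis are present. I will label it accordingly, keep ferrostatin-1 as the protective control, and confirm in the repeats that it suppresses both oxidation and death.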